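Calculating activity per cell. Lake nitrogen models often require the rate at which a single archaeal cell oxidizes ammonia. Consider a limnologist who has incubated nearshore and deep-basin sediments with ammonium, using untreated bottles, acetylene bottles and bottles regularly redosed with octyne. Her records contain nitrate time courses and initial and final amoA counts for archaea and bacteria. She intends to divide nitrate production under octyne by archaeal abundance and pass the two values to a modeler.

The numerator must first be shown to be archaeal. Sediment bacteria may continue oxidizing ammonia despite repeated octyne doses, inflating the archaeal per-cell rate, potentially many times over.

Inspect the bacterial amoA counts in the octyne bottles. Where they rise as nitrate forms, fit both populations' growth and nitrate production across all treatments, with the degree of inhibition estimated for each sediment. Divide the fitted archaeal rate by archaeal cell density, assuming about one amoA copy per cell. Withhold the value if the model reproduces nitrate or gene counts poorly.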